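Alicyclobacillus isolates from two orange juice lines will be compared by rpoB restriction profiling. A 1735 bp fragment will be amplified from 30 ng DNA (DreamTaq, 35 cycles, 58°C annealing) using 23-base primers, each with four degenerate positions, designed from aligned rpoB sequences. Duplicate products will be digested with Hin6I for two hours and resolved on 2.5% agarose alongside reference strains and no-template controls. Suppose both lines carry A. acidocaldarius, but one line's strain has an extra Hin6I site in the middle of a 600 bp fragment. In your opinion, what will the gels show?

A stained gel reports the length and mass of DNA fragments, whatever their origin. The question is therefore whether anything other than an rpoB sequence difference could create or hide the expected change.

Degenerate primers could amplify another locus and add bands. However, four twofold-degenerate positions give only 16 variants per primer, and 19 of the 23 bases remain fixed. A competing product would need two well-matched sites facing each other at an amplifiable distance, and would have to rival the true target at 58°C. That is unlikely with 30 ng of DNA from a pure isolate, and it would probably affect both strains alike. It would also show as an extra band before digestion, or as fragments totalling more than 1735 bp.

Incomplete digestion could leave some 600 bp fragment and blur the distinction. Two hours is normally ample, PCR products lack the methylation that blocks Hin6I, and the duplicates and reference digests would reveal partial cutting. If there were no extra site, both lines would simply give the same pattern, including the 600 bp band.

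The two new fragments could also migrate together or overlap an existing band. That affects the band count, but cannot conceal the loss of the 600 bp fragment, since 300 and 600 bp separate easily on 2.5% agarose.

The gels should therefore show a single 1735 bp amplicon from both lines, empty no-template lanes and two closely related, reproducible digest patterns. One line will retain the 600 bp band. The other will lack it and show a band at about 300 bp, roughly twice as bright as a single fragment of that size, or a close doublet if the site is slightly off centre. All other bands will match, with very small fragments faint or lost. The isolates will be distinguishable as two rpoB types of A. acidocaldarius.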